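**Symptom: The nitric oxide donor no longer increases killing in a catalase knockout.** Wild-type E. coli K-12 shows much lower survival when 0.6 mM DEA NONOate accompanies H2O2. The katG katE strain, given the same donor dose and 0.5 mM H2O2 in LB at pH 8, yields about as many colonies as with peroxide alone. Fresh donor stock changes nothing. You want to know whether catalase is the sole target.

Cut the donor to about 0.06 mM and repeat with 0.5 mM H2O2. Nitric oxide also sensitizes by blocking respiration, but that effect saturates at low doses. Excess donor protects against peroxide and can hide this pathway once catalase is absent. Compare 0, 0.06, 0.15 and 0.6 mM donor, each with and without peroxide. Expect extra killing at the two low doses and little at the highest, although pH and gas loss can shift this window. Before ruling out other detectable targets, repeat the series at 0.25 and 0.75 mM H2O2.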